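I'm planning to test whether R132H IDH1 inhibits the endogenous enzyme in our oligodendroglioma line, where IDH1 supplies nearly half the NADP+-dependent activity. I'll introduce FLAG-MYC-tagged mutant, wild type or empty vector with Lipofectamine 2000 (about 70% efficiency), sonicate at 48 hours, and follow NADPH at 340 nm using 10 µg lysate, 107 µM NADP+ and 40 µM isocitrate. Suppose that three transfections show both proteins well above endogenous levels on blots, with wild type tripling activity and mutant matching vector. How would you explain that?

Absorbance at 340 nm gives me net NADPH production, so could something be hiding inhibition? R132H consumes NADPH while reducing α-ketoglutarate, but little of that substrate accumulates during an initial-rate measurement, and consumption would mimic inhibition anyway. Could the mutant's own forward activity fill a gap? It binds isocitrate very poorly, so at 40 µM it should contribute almost nothing.

Next I consider dilution by IDH2 and untransfected cells. With nearly half the activity from IDH1 and 70% transfection, complete inhibition would lower the total by roughly a third. Surviving pre-existing dimers could reduce that, perhaps to a rough 15 to 25%, but two days of growth with excess mutant should give newly made subunits ample opportunity to pair with it. Strong inhibition should therefore still show, although a small effect could escape. The tripling with wild type shows that the tagged construct works and the assay responds.

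I would explain the result as R132H having lost its normal isocitrate-oxidising activity without appreciably inhibiting the endogenous enzyme under these conditions. Wild type adds working enzyme, while the mutant leaves the existing IDH1 and IDH2 activity intact. That argues against a strong dominant-negative effect and remains compatible with the mutant making 2-hydroxyglutarate.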